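Yield curves are meant to tell a chemist how long to flush plant material with supercritical carbon dioxide. Weak solvent conditions can lower the final yield, possibly because the tissue retains some product. Forcing all curves toward one ceiling disguises that shortfall as slowness. In general, holding a variable quantity fixed shifts its variation into something else.

**Exercise**

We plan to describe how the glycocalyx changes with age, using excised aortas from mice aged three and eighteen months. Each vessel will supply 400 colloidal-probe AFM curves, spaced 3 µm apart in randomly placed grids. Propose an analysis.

**Solution**

The quantity we might unwittingly fix is coverage. Accepting every brush fit sets it at 100%, like the common ceiling, leaving length to compensate as extraction speed did. But excised arteries have bare areas, where the model happens to return a false short length and a high modulus. Any coverage lost with age would be recorded as thinning.

Because sites, unlike solvent conditions, carry no labels, sort the curves before believing their fits. Keep those lacking a modulus plateau, since rejecting them can remove bare sites. Fit a two-component Gaussian mixture to log provisional length and log deep modulus, using many random starts. Inspect the plot, because the algorithm always returns two groups. If they are distinct, call the long, soft group covered. Report its fraction for each mouse and, separately, a length calculated from its members only.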